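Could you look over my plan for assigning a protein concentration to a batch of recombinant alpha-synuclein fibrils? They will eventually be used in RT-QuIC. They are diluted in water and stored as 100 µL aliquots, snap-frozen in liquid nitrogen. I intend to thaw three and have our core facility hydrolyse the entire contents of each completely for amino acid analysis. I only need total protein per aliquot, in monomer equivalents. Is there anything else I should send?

Those aliquots are all you need. Freezing becomes a concern when you infer an amount from how quickly fibrils seed. In one RT-QuIC format, water dilutions like yours have shorter lags after thawing, so they appear to contain more seed when compared with unfrozen standards.

Your measurement begins by hydrolysing the whole aliquot to amino acids. Fibril length, structure and seeding activity have no bearing on how much of each amino acid is there, so an unfrozen comparison sample would serve no purpose.

Have the facility transfer each aliquot quantitatively, including tube rinses, add its internal standard, and run its normal hydrolysis with a blank. For each stable, well-recovered amino acid, divide the measured moles by the number of those residues in one molecule of your construct. Average these estimates to get moles of monomer per aliquot, and divide by 100 µL for the concentration. The three aliquots will show your repeatability.

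Send them as planned, and label the batch with their mean total protein concentration.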